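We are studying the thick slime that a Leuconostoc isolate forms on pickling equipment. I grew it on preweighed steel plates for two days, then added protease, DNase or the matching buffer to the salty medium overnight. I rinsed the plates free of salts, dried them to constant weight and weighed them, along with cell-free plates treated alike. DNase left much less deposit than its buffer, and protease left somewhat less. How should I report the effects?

Discounting these results as a staining artifact would discard a valid measurement. That concern arises with crystal violet, where protease can raise the signal, possibly by loosening attached cells so that they bind more dye. You weighed the deposit, so dye uptake plays no part.

Subtract the corresponding cell-free weight gain from each deposit, then calculate percentage reduction as 100 × (1 − treated mass / buffer control mass). Report confidence intervals across independent cultures. If those support the differences, conclude that both enzymes reduced retained material, with DNase doing more at these doses.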